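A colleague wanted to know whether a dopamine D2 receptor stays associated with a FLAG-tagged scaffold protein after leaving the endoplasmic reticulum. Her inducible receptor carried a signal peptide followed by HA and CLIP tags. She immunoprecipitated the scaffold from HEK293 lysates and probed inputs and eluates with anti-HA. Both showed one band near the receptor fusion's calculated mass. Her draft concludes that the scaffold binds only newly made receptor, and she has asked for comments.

An anti-HA blot of a receptor tagged this way can lack the predominant mature, N-glycosylated band, even though the sample is denatured. Her inputs show no mature band either, so its absence from the eluates says nothing yet about the scaffold's preference.

She should rerun inputs and eluates, including a pull-down without tagged scaffold, using an anti-SNAP antiserum that recognizes CLIP. Parental lysate will identify nonspecific bands. Cells given about 6 µM tunicamycin throughout induction will identify mature receptor as the slower band that is replaced by a faster one.

With background removed, total input receptor is (mature + immature) / loading signal. She should then compare mature / (mature + immature) between input and eluate. Mature receptor that is plentiful in the input but absent from the eluate would support her conclusion. Specific recovery of mature receptor would overturn it.

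The evidence for this blind spot is limited, and her antibody may be unaffected. Probing identical samples with both antibodies will tell her, and the claim should wait until then.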